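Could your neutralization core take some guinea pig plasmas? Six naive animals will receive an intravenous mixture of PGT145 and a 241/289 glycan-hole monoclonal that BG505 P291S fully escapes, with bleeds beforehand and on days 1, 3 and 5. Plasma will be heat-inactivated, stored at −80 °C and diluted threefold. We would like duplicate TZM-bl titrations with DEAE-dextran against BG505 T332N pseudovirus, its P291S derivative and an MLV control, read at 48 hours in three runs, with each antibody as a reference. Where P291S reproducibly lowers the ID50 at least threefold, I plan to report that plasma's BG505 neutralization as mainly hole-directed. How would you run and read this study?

Your threefold rule can be checked against how the two activities combine. If they add approximately, the parental ID50 reflects both antibodies, while the P291S ID50 reflects PGT145 alone. Equal contributions would give a twofold drop, and a threefold drop implies that roughly two thirds of the activity is hole-directed. That supports the word “mainly” with some margin for unequal curve slopes. A potent PGT145 contribution could mask the other antibody, but you are not claiming that a smaller shift proves its absence.

The mutation could mislead if it also made the virus less sensitive to PGT145. Restoring the 289 glycan is unlikely to disturb the apex much, and your PGT145 reference on both viruses tests this directly. It will also show any incomplete neutralization plateau that might affect the midpoint.

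The antibodies may clear at different rates, so an animal could cross the threshold between days 1 and 5. That would be a real change in its plasma, and you are reporting each plasma separately. Responses against the infused antibodies generally take a week or more to matter, and naive animals should have no Env antibodies of their own.

Assay range also looks adequate. You haven't given a dose, but even 1 mg/kg would start at roughly 25 µg/ml of plasma, probably leaving a few µg/ml by day 5. For an antibody with an IC50 around 0.1 µg/ml or below, that gives titres in the tens or higher. Heat inactivation removes complement while sparing IgG, and the prebleeds and MLV control would reveal nonspecific inhibition or toxicity.

I would run the study as planned and apply your threefold rule to each plasma. I am fairly confident that the risk of wrongly calling a plasma mainly hole-directed is low.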